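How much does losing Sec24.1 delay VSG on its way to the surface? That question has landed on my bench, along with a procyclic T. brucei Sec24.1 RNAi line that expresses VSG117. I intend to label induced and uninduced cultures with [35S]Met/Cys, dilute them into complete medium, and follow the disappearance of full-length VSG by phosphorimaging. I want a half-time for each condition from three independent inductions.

I should put cycloheximide into both chases at time zero. With dilution alone, the labeled VSG in this line builds for about 30 minutes, most likely through continued translation with leftover label. That gain covers up early loss of the full-length protein and would stretch my half-times.

Here is what I will do for each induction.

1. I will wash both cultures, resuspend them at 10⁸ cells/mL in Met/Cys-free medium, and hold them at 27°C for 15 minutes.
2. I will pulse for 15 minutes with label at 200 µCi/mL.
3. I will add nine volumes of complete medium containing enough cycloheximide for a final 50 µg/mL, within the customary 10–100 µg/mL.
4. I will take equal samples at 0, 10, 20, 30, 60, 120 and 240 minutes and separate cells from medium.
5. I will immunoprecipitate VSG from both fractions, run gels, and quantify the full-length protein and the released fragment.
6. I will add the cell and medium signals at each early time before fitting anything.

What comes next depends on that sum. If it still grows, I cannot rely on my dose, and I will repeat at 100 µg/mL, following TCA-precipitable counts to see whether incorporation has stopped. I would also try a washout with excess unlabeled Met/Cys alongside that repeat. Should the washout hold the sum steady, its later decay will give me a drug-free rate for comparison.

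If the sum does not grow, the early points are usable. In that case I will keep 50 µg/mL for all three inductions, fit the fraction of full-length VSG remaining against time, and report the induced and uninduced half-times side by side.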